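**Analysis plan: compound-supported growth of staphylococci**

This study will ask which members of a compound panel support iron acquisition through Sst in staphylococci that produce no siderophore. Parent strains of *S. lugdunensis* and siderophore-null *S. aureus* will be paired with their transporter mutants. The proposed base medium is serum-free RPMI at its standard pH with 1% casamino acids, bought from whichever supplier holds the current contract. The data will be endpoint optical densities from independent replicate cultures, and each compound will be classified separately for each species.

**Rationale.** A direct comparison of parent and mutant will not be used to classify compounds. With BD casamino acids, these parents obtain iron through Sst without added ligand, and their mutants often fail. That background can both imitate and conceal a compound's effect. It has not been established across suppliers or lots, so the purchased material will be checked and one lot used throughout.

**Baseline check.** Washed parent and mutant will be grown in replicate without test ligand, with and without casamino acids, each with and without 20 µM FeCl₃. The outcome will determine the medium.

- If both strains grow only with added iron, the medium will be kept.
- If both grow well without added iron, iron will be restricted further.
- If the parent outgrows the mutant even with iron, another defect will be sought before screening.
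- If iron closes a gap between them, the role of Sst will be confirmed by complementation and serum restriction tried. Where the gap depends on casamino acids, omitting them and rechecking is another option.

**Iron restriction.** Where needed, heat-inactivated horse serum will be titrated from starting points of 0.05% for *S. lugdunensis* and 0.2% for *S. aureus*. Norepinephrine will serve as the reference catechol, at 50 µM and 200 µM respectively.

**Acceptance.** Screening will begin only when neither strain grows without ligand, both grow with excess iron, and norepinephrine rescues the parent alone. These controls will appear on every plate, and plates that fail them will be repeated. This requirement takes priority, since no calculation can recover a benefit hidden by a fully grown baseline.

**Outcome.** For each strain and replicate, the response will be OD with compound minus OD without compound. Mean responses will be reported with confidence intervals. A compound will be classified as acting through Sst when it consistently increases parent growth and fails to rescue the mutant.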